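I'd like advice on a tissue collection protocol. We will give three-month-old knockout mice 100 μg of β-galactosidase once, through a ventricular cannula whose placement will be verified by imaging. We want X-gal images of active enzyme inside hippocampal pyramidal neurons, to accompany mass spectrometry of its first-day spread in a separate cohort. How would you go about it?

Missing the ventricle is the usual fear, but your imaging deals with that.

Notice instead that you have two readouts, and only the quick one has a timetable. Reuse it for a slower process, and "not yet" gets written down as "never". Bacteriologists risk this when they discard antibiotic plates after one night, before slow survivors form visible colonies. For you, copying the mass spectrometry schedule would give mainly perivascular staining, falsely suggesting that the enzyme spreads but can't enter neurons.

Neuronal staining lags well behind bulk distribution. On the little evidence there is, it emerges in the hippocampus between 24 and 48 hours. Harvest your main staining cohort at 48 hours, with any extras at 72 to 96 as a hedge. Compare the pyramidal layer with wild-type and untreated knockout sections, and if colour is confined to vessels, try a later harvest before calling delivery unsuccessful.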